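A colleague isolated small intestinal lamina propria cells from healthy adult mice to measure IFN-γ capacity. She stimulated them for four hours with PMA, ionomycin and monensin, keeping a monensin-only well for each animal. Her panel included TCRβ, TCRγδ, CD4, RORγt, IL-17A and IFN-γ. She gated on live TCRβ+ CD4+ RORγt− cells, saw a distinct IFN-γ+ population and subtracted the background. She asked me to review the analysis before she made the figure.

PMA/ionomycin alone misses IFN-γ capacity in intestinal RORγt+ γδ T cells, which should first receive 3 hours of IL-23 priming. Her gate, however, contains RORγt− CD4 αβ T cells. The Th1 effectors among them readily make IFN-γ in response to PMA/ionomycin, so the standard stimulation suits her question and there is no reason to add IL-23. I told her to go ahead with the figure, plotting the background-subtracted percentage for each mouse and stating the gate and stimulus in the legend.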